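A fermentation scientist would naturally assume that a slow-growing mutant is crippled by its mutation. Yet Corynebacterium glutamicum without lactate dehydrogenase, which struggles in oxygen-limited, ammonia-dosed tanks, recovers when given urea. Possibly it was short of nitrogen or carbon dioxide. A good producer could be discarded over a recipe.

I also read about archaea that live by oxidising ammonia. Raise their ammonium without raising pyruvate and growth can stall, probably because pyruvate runs out while mopping up peroxide. Nitrite keeps accumulating, so the routine measurement gives no warning.

Both have plenty of their main fuel, and both seem held back by a supply nobody was watching.

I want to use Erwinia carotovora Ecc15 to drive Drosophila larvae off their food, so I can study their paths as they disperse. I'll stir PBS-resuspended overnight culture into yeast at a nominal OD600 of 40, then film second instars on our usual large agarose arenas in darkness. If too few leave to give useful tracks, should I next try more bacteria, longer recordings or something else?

My bacteria would also have apparent plenty, sitting in yeast, with nothing coming from the gel below. I'd be tempted to blame a weak strain, as with the fermentor mutant. Colony counts would reassure me as falsely as nitrite does, since they show only that cells are alive. And I should expect disappointment, because essentially no larvae leave on agarose. Stationary-phase Ecc15 apparently has to resume metabolism to repel them, and yeast paste isn't enough.

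Unlike those microbiologists, I have no single supplement to reach for, so my next move is to change the floor. I'll pour LB agar, rest a 100 µL patch on it for 30 minutes, and then add the larvae at the same bacterial dose. Departures should begin within minutes. I'll film for at least 2.5 hours, with the same mixture on agarose and clean yeast on LB for comparison.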